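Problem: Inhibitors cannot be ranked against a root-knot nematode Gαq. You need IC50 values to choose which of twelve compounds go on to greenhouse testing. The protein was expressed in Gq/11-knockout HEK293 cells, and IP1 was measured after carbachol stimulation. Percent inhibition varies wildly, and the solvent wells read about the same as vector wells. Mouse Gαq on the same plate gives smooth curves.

There is no response to inhibit yet. Cotransfect the chaperone RIC-8A and M3 receptor together, because poor folding and weak coupling may each hide the signal, making either remedy alone look useless. Per 10 cm dish, use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Evidence is limited and varies between laboratories, so compare neither, each and both additions, with matched controls lacking Gαq. Rank compounds only once stimulated minus unstimulated IP1 rises with carbachol dose and exceeds its control across three transfections.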